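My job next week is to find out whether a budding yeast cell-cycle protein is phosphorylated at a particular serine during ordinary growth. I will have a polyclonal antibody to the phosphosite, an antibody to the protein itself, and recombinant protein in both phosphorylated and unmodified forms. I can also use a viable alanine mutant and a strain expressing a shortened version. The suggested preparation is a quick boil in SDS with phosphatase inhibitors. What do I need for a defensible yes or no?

A site can be phosphorylated in yeast and still give a blank western. Cdc34 phosphoserine 97 does exactly that after hot SDS extraction, with fluoride and EDTA in the tube, although it gives a band after glass-bead lysis. Plenty of other phosphoserines come through a short boil, so I need to learn which kind mine is.

The main thing, then, is to prepare one culture in two ways. I'll divide it, spin both halves at 4°C, and drop the pellets straight into liquid nitrogen. One gets the suggested boil.

I'll wash the other in water and take it up in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, with protease inhibitors. Then I'll beat it with 0.5 mm acid-washed glass beads, aiming for about 5 µg/µl protein. Three one-minute bursts usually get there. About 50 µg goes into Laemmli buffer and, to be careful, onto the gel without heating. An equal amount of boiled extract goes beside it, and I'll probe for both the phosphosite and total protein.

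Any band has to prove its identity. I want it missing from the alanine mutant and from an excess of unmodified recombinant protein. I also want it to move in the truncation strain, provided the shortened protein retains the serine.

Two blank lanes would send me to the phosphorylated recombinant protein. Loading it directly tests the antibody, and adding it before lysis tests whether its signal lasts through each preparation. Only after those checks would I report no detectable phosphorylation or consider enrichment.

A specific band from either extract is my yes. I'll stay with boiling if it does at least as well, since it stops phosphatases quickly, and switch to unheated bead lysis if that gives the better band.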